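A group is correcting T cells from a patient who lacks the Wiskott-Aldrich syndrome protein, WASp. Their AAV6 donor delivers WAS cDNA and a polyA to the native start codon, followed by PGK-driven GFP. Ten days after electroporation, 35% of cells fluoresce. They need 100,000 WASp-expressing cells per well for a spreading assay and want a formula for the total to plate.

Calculate from a WASp stain, and prefer a donor that joins cDNA to GFP through P2A with no internal promoter.

To see why, let G be the green fraction and r the share of green cells making WASp. If other cells make none, the protein-positive fraction is P = rG. The number to plate is then N = 100,000/P.

Using G in place of P assumes that r equals one. Yet PGK drives GFP while the native promoter drives WASp, so nothing guarantees this. The internal promoter may even suppress the native one across the polyA. Then r approaches zero while G stays high, and no practical N suffices.

Removing the cDNA's stop codon and linking GFP through P2A makes ribosomes translate WASp first, which should bring r close to one.

The failure rests on limited evidence from another locus, so measure r = P/G, subtracting the unedited background from P and comparing staining intensity with healthy cells. If r is low although junction PCR shows frequent correct integration, redesign the donor.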